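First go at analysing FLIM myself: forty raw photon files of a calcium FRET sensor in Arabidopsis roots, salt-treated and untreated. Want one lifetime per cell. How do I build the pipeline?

I'd segment cells on the intensity image, pool each cell's photons into one decay, and fit that. Pooling is much more reliable than averaging noisy pixel fits. Get it working on one treated and one untreated file before batching all forty.

In Python, read the files with ptufile for PicoQuant or sdtfile for Becker & Hickl SDT exports. Keep the donor channel, check for drift, and sum frames. Segment with Cellpose and correct the masks in napari, excluding walls and vacuoles if the sensor is cytosolic.

Aim for roughly 10,000 photons per cell. Fit two exponentials plus background by Poisson maximum likelihood, including the instrument response and repetition period, and check the residuals. If fits are unstable, share the two lifetimes across cells and let only their amplitudes vary. Report the amplitude-weighted mean, which falls as calcium rises for cameleon-type sensors. FLIMfit offers this without coding, while PhasorPy is a good fit-free alternative if you have a reference of known lifetime.

Save one row per cell with root, treatment, zone, photon count and lifetime. Plot lifetime against brightness and check sensor-free roots under both conditions, because stress can change autofluorescence. Fast autofluorescence mimics a calcium rise, so if it's appreciable, fit it as an extra component with its lifetime fixed and leave it out of the mean. Take that lifetime from the sensor-free roots, since your sensor's own fast component carries real FRET. Finally, compare matched zones and times after salt, using root averages or a mixed model, since cells from one root aren't independent.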